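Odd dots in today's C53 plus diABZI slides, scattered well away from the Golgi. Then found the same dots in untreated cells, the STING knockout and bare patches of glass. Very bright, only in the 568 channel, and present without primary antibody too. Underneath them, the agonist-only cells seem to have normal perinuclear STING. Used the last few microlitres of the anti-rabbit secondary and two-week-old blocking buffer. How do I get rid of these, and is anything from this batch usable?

Those dots are almost certainly aggregates of the 568 secondary, which collect in the last few microlitres of a tube. Their presence on bare glass, in the knockout and without primary rules out STING structures, and the untreated cells rule out drug precipitate. Particles or microbial growth in the old blocking buffer, trapping the secondary, come second.

For the next staining, I'd deal with both at once.

1. Take a fresh tube of secondary, spin it at 12,000 to 16,000 g for ten minutes at 4 °C, and pipette from the top. Use your usual dilution, typically 1:500 to 1:1,000.
2. Make fresh blocking buffer and pass it through a 0.22 µm filter before adding antibodies.
3. Stain in a humid chamber so nothing dries, then wash three times for five minutes each.
4. Try a secondary-only coverslip before committing your samples. If you want to identify the culprit, add another using the new secondary in the old buffer. Dots on that one alone implicate the buffer, while two clean coverslips point to the old antibody.

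If dots persist, mount a blank coverslip without antibody to check the glass and mountant. If that is clean, change the secondary lot.

This batch is still usable qualitatively. The perinuclear STING in the agonist-only cells supports normal translocation, provided that pattern is absent from the knockout and no-primary controls at the same settings. The other channels should be fine too. I wouldn't use it for STING puncta counts or to claim that C53 changes localisation, because real vesicles and aggregates can't be reliably separated. If the dots are sparse, you can mask them by the same rule in every condition for a provisional Golgi enrichment measurement.

Extra washing rarely shifts stuck aggregates, so stain spare fixed coverslips if you have them, or repeat for figures. Divide the new secondary into small aliquots, keep them dark and avoid refreezing.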